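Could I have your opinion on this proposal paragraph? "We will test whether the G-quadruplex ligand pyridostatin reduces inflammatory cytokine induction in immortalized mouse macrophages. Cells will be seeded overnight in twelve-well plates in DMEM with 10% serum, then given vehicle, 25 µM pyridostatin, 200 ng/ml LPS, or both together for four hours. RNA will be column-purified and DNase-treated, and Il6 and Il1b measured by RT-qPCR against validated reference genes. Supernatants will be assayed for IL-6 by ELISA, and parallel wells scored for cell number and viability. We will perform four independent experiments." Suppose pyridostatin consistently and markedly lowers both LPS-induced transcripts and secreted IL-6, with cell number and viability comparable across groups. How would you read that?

Lower transcripts together with lower secreted IL-6 would persuade us that induction really fell. Comparable cell numbers and viability argue against simple killing. Pyridostatin carried into the PCR is an unlikely explanation, given column purification and agreement with the ELISA. It can cause DNA damage and broader transcriptional stress, though, so even an effect inside the cell would not establish quadruplex control of these genes.

Before going inside the cell, let's look at what shares the medium. Pyridostatin has a flat aromatic core and several amines that are protonated at culture pH. LPS has negatively charged phosphates beside a greasy lipid anchor. The features that suit pyridostatin to DNA could therefore let it bind or aggregate LPS, somewhat as polymyxin B does. At 200 ng/ml, LPS is roughly 20 to 50 nM, so we are adding drug at the same time in roughly 500- to 1,000-fold excess. Even modest affinity could reduce delivery to TLR4. Serum may bind some drug, but we cannot assume it removes that excess.

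That would give us exactly this result, with healthy cells making less of both transcripts and less IL-6 because they received less stimulus. None of our four groups separates it from intracellular inhibition. Pretreatment and washout would be ambiguous too, since a reversible intracellular effect could also wash away.

I would conclude that pyridostatin reduces the response to co-administered LPS, with a real risk that it neutralizes the stimulus. We should add one comparison, repeating the design with a similarly effective dose of Pam3CSK4, a cationic TLR2 agonist that is unlikely to bind the drug and shares much of the downstream pathway. Similar suppression would support a cellular effect, while suppression confined to LPS would point to sequestration or a TLR4-specific step. I am unsure whether binding occurs, but confident that the present design cannot exclude it.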